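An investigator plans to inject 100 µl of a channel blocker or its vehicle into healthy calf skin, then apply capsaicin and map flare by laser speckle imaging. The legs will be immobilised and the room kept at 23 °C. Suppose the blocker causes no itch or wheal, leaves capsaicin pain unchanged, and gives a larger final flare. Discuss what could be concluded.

Model answer: Movement artefact is the obvious objection to speckle imaging, but the legs are immobilised.

The weaker point is that the pretreatment's inactivity is inferred from responses more demanding than the one measured. Such responses can be absent when the activity is present. In electron microscopy, for example, motors can cover a microtubule yet give a weak diffraction signal, because that signal also needs them to sit rigidly.

Here itch additionally requires awareness, and a wheal requires vascular leakage. The blocker might raise perfusion without either, and the combined flare would be misreported as sensitisation to capsaicin.

Only a larger total flare is established. In forearm laser Doppler imaging, 100 µl of saline can yield about 3 cm², and 1 mg of furosemide can roughly double this without itch or wheal. That is not found uniformly across laboratories, and for another drug and site it is a possibility to test. The investigator should image blocker and vehicle without capsaicin, from before injection through the same readout time. If the blocker's own excess matches that seen with capsaicin, sensitisation has not been shown.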